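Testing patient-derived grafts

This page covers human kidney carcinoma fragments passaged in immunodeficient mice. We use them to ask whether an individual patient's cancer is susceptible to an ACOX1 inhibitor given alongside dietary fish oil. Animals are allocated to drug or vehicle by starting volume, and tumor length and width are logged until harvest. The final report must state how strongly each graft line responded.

Equally large grafts can contain very different amounts of living cancer. In fish-oil-fed hosts, ACOX1 inhibition may remove malignant cells without shrinkage, their place apparently taken by liquid, dead tissue and perhaps stroma. Make dimensions and weight secondary.

1. Collect arms on the same treatment day. Record weight before and after bisection and consistent draining, so liquid is not credited as cancer.
2. Embed gently and sample three or more equally spaced levels, because damage is uneven.
3. Apply pan-keratin, vimentin and nuclear stains, with adjacent H&E to map necrosis. Substitute a human-specific marker if the line loses keratin, or survivors will be missed.
4. Score coded slides from edge to edge, since attractive fields overrepresent surviving cancer. Require marker-positive cells with intact nuclei outside necrosis, and exclude skin.
5. Report response using drained weight × (qualifying cell area ÷ total tissue area). Necrosis and stroma stay in the denominator because they were weighed, while holes do not.
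6. Compare composition between arms, since the effect is unproven in these grafts. If it matches, size remains adequate.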